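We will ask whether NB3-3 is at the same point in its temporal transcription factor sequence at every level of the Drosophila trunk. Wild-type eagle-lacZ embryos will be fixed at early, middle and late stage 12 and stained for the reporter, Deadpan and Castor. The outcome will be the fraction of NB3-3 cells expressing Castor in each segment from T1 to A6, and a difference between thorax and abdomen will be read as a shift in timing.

Cell identity will be fixed with an Msh co-stain before Castor is scored. The thorax has a fifth Eagle-positive neuroblast per hemisegment, which is Msh-positive and stands where NB3-3 stands among the abdominal four. Selecting by position would compare two different stem cells and could create a false timing shift.

Leaving out the posterior NB6-4 and NB7-3, we will define NB3-3 as the Eagle-positive neuroblast without Msh. In thoracic segments, this is the extra cell's lateral neighbour. Only cells meeting that definition will enter the Castor fractions.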